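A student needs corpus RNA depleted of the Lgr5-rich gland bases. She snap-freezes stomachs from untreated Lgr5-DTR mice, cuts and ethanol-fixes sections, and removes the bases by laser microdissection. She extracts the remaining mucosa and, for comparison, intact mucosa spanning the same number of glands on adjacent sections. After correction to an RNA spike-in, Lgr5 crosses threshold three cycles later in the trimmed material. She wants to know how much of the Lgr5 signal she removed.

Begin with the source of the signal: S ≈ N × m, where N is the number of expressing cells and m is their average transcript content. A fall in S reflects what was removed, provided the remaining cells keep their original expression.

That condition can fail in living Lgr5-DTR mice. During several days of diphtheria toxin dosing, survivors apparently raise Lgr5 enough to conceal nearly total chief cell loss, so ablation is judged by intrinsic factor staining. Findings are sparse and differ among labs, so anyone dosing mice should compare both readouts.

Here, the tissue was frozen and fixed before anything was removed. No remaining cell could respond, and the ordinary calculation holds:

Fraction remaining = S(trimmed) ÷ S(intact) = 2^(−ΔΔCt).

With a three-cycle shift, one eighth remains, so she removed about 88% of the Lgr5 transcripts. She should make the routine checks that amplification efficiency is near 100% and that both samples lie within the assay's linear range, then report that figure.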